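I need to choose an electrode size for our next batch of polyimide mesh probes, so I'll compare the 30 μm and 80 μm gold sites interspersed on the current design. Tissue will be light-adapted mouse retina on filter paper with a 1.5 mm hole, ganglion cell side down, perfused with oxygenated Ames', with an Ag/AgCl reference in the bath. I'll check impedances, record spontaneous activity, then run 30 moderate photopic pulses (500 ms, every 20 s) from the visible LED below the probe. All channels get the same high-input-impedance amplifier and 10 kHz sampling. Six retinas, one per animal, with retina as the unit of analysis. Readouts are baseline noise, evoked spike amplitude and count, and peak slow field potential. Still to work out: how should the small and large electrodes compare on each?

The 30 μm sites should be noisier but give larger, better-separated spikes, while slow field potentials should be similar. Counts could go either way, since 80 μm sites reach more cells but blunt each spike.

Small sites have about one-seventh the area, hence roughly seven times the interface impedance and more thermal noise. Large sites average away local spike peaks, whereas slow fields extend across either size. The amplifier makes loading losses minor.

Could light artifacts mimic these responses? Gold responds negligibly to moderate visible illumination, and switching transients would coincide with pulse edges, tens of milliseconds before evoked spikes. For resolving single cells, I'd choose 30 μm.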